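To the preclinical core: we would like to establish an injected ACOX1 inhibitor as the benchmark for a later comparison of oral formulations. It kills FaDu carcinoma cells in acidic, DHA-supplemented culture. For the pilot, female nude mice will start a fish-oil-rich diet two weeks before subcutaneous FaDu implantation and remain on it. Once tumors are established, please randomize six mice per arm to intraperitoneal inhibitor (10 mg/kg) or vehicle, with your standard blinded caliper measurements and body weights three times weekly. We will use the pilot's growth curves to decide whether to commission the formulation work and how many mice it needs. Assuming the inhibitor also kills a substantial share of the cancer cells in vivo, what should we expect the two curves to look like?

The inhibitor kills FaDu cells when they are acidic and supplied with DHA, so begin by locating those conditions in a tumor. The diet should provide DHA broadly, but acidity tends to be strongest far from working vessels. The most vulnerable cells should therefore lie mainly in the poorly perfused interior, where division is already slow. Better perfused cells, which drive expansion, are more likely to survive.

Now consider what happens between the caliper jaws. They span living cancer cells, dead cells, stroma and fluid alike. In a dish, a killed cell detaches or stops contributing to the assay. Inside a tumor, it occupies space until it is cleared, and clearance from poorly perfused tissue is slow. A growing shell around a dead center can therefore measure much the same as a largely living mass.

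Other explanations for a weak result concern me less. Two weeks of feeding should enrich tissues with DHA, and any effect of fish oil alone applies to both arms. Inadequate exposure is set aside by your assumption of substantial killing. Toxicity could slow growth misleadingly, but body weights should flag that.

Could the treated tumors shrink anyway? They could if killing reached the dividing regions and debris cleared quickly, but nothing in the culture result predicts either. With six mice per arm, ordinary variation could easily hide modest slowing. Using that small difference to plan the next study could make you abandon an active compound or order far too many animals.

I expect both curves to keep rising and largely overlap, with perhaps a modest late lag in the treated arm. I am moderately confident of the overlap, and more confident that tumors will not regress. Run the pilot with one addition, a blinded measurement of viable and necrotic areas across whole tumor sections from both arms at a common endpoint, and base the formulation decision on the estimated viable tumor burden.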